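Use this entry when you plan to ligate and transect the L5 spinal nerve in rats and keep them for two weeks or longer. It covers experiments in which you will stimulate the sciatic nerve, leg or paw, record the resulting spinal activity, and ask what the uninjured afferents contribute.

1. Treat L5 as potentially connected. In adult Sprague Dawley rats, it regrows around the suture, conducts from the sciatic nerve by week two and reaches the paw around weeks three to four. Check other strains and surgical variants too, since protection is unproven.

2. If tracing paw reinnervation, inject 10 µl of Fast DiI (5 mg/ml in DMSO) subcutaneously into the paw just after transection, and later examine the L5 ganglion. Labeling lags conduction, so its absence cannot establish disconnection.

3. At the endpoint, inspect the ligature's ventral side under a dissecting microscope, because the strand joining the sciatic nerve is initially translucent.

4. To isolate spared input, free and re-cut the stump and all regrowth at the original site just before recording. This is the decisive step, because it abolishes evoked L5 responses. It also stops almost all spontaneous L5 firing, possibly changing dorsal horn excitability.

5. Verify with sciatic stimulation, sampling 30–50 µm filaments across most of the L5 dorsal root, since only a minority respond early on. Accept disconnection when the L4 root responds and L5 does not.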